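A total with several contributors overstates any one that it is named after. A standard biodegradation test, for example, counts all carbon disappearing from solution as eaten by microbes. Yet polymer fragments can vanish uneaten, probably by sticking to sludge or glass. Oxygen consumption gives a more specific account of what the microbes have done.

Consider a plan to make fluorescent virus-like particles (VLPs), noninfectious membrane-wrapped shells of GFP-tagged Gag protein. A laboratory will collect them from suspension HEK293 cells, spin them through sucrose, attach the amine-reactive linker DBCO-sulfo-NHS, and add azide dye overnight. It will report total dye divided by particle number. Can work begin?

That quotient assigns a shared signal to a single owner, inviting the same inflation. Just as carbon has another exit, dye has another destination: extracellular vesicles, membrane bubbles that accompany VLPs through sucrose. A bright tube could be mistaken for bright VLPs.

Although both bud from the same cells, vesicles making up a quarter of the particles can capture nearly all this label, with roughly 95% of VLPs showing none detectably. The plan therefore needs two additions. Label an equal concentration of vesicles from matched mock-transfected cells, to see whether vesicles alone reproduce the signal. Then photograph individual particles in both colours, counting a VLP as labelled only when a dye spot lies within about 200 nanometres of its GFP spot.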